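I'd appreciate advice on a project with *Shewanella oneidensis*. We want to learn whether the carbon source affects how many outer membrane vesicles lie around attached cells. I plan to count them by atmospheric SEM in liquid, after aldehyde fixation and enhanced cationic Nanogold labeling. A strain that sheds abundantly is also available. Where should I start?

Start with that abundant shedder. In *Flavobacterium johnsoniae*, gold gives clear cells but indistinct vesicles, and modified NCMIR counterstaining makes them countable. Whether *Shewanella* behaves alike isn't established.

Prepare one dish with gold alone. In a fume hood, take another through gold and then osmium with ferricyanide, thiocarbohydrazide, osmium, overnight uranyl acetate and lead citrate, rinsing between treatments. Stain a medium-only blank too. Use negative-stain TEM if the blank contains particles or neither dish shows vesicles. If they appear only after counterstaining and the blank is clean, counterstain the whole experiment.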